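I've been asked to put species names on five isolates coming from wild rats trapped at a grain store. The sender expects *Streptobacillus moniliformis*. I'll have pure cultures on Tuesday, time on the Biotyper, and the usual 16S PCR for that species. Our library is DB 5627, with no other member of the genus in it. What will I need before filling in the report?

I'll need sequences. On this library a sister species can score 2.0 or better, and the PCR can amplify it too, so agreement between them won't settle the name.

Why would it score so well? Perhaps it shares many peaks and has no entry of its own to win the match. It might instead be too similar for routine scoring even with an entry. Neither explanation is established, so I can't assume that adding spectra would cure it. Sequencing works in both cases, which leaves my plan the same.

I'll compare about 1,480 bases of 16S with type strains, looking for 99.8–100% identity, against roughly 98–98.6% for a sister. Then I'll join *groEL*, *recA* and *gyrB* for a maximum-likelihood tree with 100 bootstraps, type strains and confirmed isolates. Anything ambiguous gets two-way average nucleotide identity, with a 95–96% boundary.

Other labs' results are mixed, so a confirmed control goes alongside to check our own calls. Each isolate stays "*Streptobacillus* sp." until it lands inside the *S. moniliformis* cluster.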